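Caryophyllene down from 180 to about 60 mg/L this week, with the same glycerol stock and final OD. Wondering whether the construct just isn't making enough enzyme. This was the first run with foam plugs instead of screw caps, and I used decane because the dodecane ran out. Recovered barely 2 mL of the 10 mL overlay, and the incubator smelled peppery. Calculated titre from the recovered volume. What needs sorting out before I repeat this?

Fix the evaporation first, as nothing here points to the construct. Decane is much more volatile than dodecane, foam plugs let the vapour escape, and the peppery smell suggests caryophyllene left too. Using the recovered volume also misses anything stuck in emulsion or on the glass.

Go back to dodecane and screw caps, with the same tightness as before. If dodecane hasn't arrived, hexadecane or isopropyl myristate will work, provided it clears your GC peak. Spin down the culture to recover the overlay, and add an internal standard such as pentadecane at the start to correct for incomplete recovery.

Don't rescale this run to 10 mL, because evaporation concentrated what remained. Include a cell-free flask spiked with caryophyllene next time, and check expression only if recovery is good but titre stays low.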